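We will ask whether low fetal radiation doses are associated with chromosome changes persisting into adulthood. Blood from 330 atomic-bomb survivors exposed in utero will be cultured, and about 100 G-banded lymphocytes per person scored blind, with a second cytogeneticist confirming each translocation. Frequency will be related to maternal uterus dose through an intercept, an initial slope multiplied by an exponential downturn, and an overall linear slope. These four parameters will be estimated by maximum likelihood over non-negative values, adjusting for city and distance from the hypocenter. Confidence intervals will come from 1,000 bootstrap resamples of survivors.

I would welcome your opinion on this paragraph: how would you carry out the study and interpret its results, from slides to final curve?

The design is reasonable, and a positive initial slope would suggest that low fetal doses leave persistent translocations. I would harvest cultures at about 48 hours, score coded slides, count each clone once, and fit binomial counts, allowing for extra variation between people. Resampling whole survivors respects that variation.

Could forbidding negative parameters manufacture the response? If the true slope is zero, noise can only move its estimate upward, so a small positive value alone means little. However, when the best fit lies well inside the permitted range, the constraint has not moved it. When the signal is weak, bootstrap slopes will tend to pile up at zero, exposing that weakness. Intervals near this boundary are approximate, so a borderline result needs a likelihood ratio comparison with data simulated under no dose effect.

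I would keep the constraints and plot the curve and its confidence band over dose-grouped frequencies. An initial slope well clear of zero supports a low-dose association, while an interval reaching zero leaves it unestablished.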